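Five minutes in detergent strips lamin, the meshwork lining the nucleus, from worm cells entering meiosis. Some mutants pass this test of loosening, yet imaging shows that their lamin fails to move inward normally. Their remaining phosphorylation probably suffices for extraction. An easily satisfied test can give partial and full function the same score.

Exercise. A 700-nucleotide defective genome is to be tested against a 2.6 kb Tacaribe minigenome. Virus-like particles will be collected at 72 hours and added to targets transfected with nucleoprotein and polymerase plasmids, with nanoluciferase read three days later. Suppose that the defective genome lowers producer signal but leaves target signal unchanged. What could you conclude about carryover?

Solution. These targets also set an easy test, because ample machinery can turn a diminished input into a full output. The helper proteins correspond to the detergent, and luminescence to lamin washing out. In this system, supplemented targets largely conceal interference despite reduced minigenome packaging, probably because the genomes no longer compete for scarce proteins. Unchanged signal therefore cannot exclude carryover.

The worms require a second kind of measurement, whereas here you keep the reporter and change the cells. Use untransfected targets as the primary readout, running supplemented ones from the same supernatants. Check that the untransfected control is well above background from polymerase-free producers and dims with dilution. Then normalise each set to its own control without defective genome. A drop confined to untransfected cells would show carryover that the helpers had hidden.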